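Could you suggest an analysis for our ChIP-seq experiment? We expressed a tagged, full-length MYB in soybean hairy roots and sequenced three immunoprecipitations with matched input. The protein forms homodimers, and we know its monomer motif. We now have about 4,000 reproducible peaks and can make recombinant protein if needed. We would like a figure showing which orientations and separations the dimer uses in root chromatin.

The standard analysis counts pairs of monomer matches, which assumes that both subunits keep their usual base preferences. At separations of roughly 0–1 bp, one may not. Even your most common dimeric site could be missing from the figure, and a one-mismatch allowance is unlikely to restore it. This is a property of the protein–DNA complex, so it matters in chromatin too. Here is my plan.

1. Make the pair counts anyway, for each orientation and gap, against a background retaining monomer abundance. Shade tight or overlapping negatives as undetermined.
2. Give priority to high-throughput SELEX with long random inserts. Keep the recombinant protein full length to preserve its spacing preferences. Discover complete dimer motifs with no monomer template, building matrices from enriched seeds and their single-mismatch neighbors. Accept several per arrangement.
3. If you cannot do SELEX, expect 4,000 peaks to undersample long motifs. Try aligning single matches in one orientation and building matrices from subsets with enriched words at fixed flanking positions. This is unproven, so validate on withheld peaks.
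4. Starting at p = 0.00001, divide each matrix's hits in peaks by its hits in shuffled peaks. Then substitute the informative bases in its divergent half and rescan. Hits should fall sharply, or the familiar half may be responsible.
5. Rank bound and unbound windows by best match, and compare precision–recall area before and after adding each dimer to the monomer. Use gains to support divergent motifs, never to exclude conventional ones. Examine peaks that score well only as dimers.
6. Plot enriched conventional arrangements with the validated divergent ones and their matrices. If you use a relative's matrix, test whether simulated sequences selected with a looser motif give the same enrichment. Finish with a purified-protein gel shift against a single-site probe, especially since an unfamiliar flank in ChIP data could belong to another protein.

Strong evidence for a drastically changed half is limited to one plant MYB. If your learned halves resemble the monomer, the pair counts should be enough.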